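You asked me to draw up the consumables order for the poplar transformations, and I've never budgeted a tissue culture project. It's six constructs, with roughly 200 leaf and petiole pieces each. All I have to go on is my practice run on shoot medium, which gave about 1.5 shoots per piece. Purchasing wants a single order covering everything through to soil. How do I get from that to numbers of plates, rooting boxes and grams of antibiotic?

Budget from explants and transfers, since 1.5 shoots per piece without selection will greatly overestimate transgenic yield.

Your 1,200 pieces at ten per plate need 120 plates per round. Co-cultivation plus six fortnightly transfers makes 840, so order 1,000 and 30 litres of medium. Assuming a cooperative clone like 717, perhaps 10 to 20% will give a line. Keeping 20 per construct, with one elongation and two rooting passages, takes about 400 boxes, 20 more litres and 360 pots for triplicates.

For 50 litres, you need 15 g Timentin at 300 mg/L and, if it's your marker, 5 g kanamycin at 100 mg/L. Order 25 g and 10 g, and add a third to everything else for repeats. Remember hormones, acetosyringone, gelling agent, compost and humidity domes.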